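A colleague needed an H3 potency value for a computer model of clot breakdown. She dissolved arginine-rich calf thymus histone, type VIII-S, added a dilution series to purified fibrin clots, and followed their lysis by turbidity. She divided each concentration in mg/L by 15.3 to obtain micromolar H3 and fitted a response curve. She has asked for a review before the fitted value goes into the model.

Type VIII-S appears to be mostly H4 and H2 variants, with little H3, so her curve cannot supply an H3 parameter. Rescaling the axis would still credit H3 with whatever the other histones did. She should relabel the curve as mixed core histones in mg/L, give the lot number, and repeat the series with recombinant H3 for the model. Because the composition evidence comes from one laboratory, she should also check her powder by LC-MS/MS and a gel or immunoblot. Her turbidity traces cannot establish what it contains.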